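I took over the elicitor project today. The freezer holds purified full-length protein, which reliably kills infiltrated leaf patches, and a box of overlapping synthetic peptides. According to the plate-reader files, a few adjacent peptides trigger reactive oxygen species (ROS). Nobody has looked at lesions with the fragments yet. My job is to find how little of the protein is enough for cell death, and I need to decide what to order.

The usual route is to infiltrate ever shorter peptides and discard the nonlethal ones, but that can reject sequences that would kill as fusions. I will therefore locate the core with peptides and ROS, then map death with truncations attached to His-tagged maltose-binding protein (MBP). I will use 1 µM throughout, provided that is well above the whole protein's half-maximal dose, with MBP and full-length fusion controls on each leaf. Only an intact fusion that repeatedly fails while a longer one kills counts as negative. Since evidence covers one family, I will also compare my core in both formats.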